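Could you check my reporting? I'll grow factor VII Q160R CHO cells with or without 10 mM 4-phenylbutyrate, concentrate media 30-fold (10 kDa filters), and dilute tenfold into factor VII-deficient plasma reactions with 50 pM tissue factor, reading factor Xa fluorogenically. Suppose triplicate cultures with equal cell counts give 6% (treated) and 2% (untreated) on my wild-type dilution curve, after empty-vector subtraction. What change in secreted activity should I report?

The readings give a ratio of 6 to 2, and because both have been converted through a dilution curve, that ratio does not require fluorescence to be proportional to factor VII. The concentration and dilution steps are common to both samples, and factor VII, at about 50 kDa, is retained by the filters.

One possible distortion is carried-over 4-phenylbutyrate, present only in the treated sample. Free drug passes through a 10 kDa membrane, so it stays near 10 mM in the concentrate and reaches roughly 1 mM in the reaction, somewhat more if medium protein retains it. Plasma albumin will bind part of that. To explain the result, this simple carboxylate would have to triple apparent activity, which is unlikely in a buffered reaction, and it does not fluoresce at the usual substrate wavelengths. Spiking untreated concentrate with drug would confirm this cheaply.

Deficient-plasma assays were also built around normal plasma factor VII, and assume that a sample behaves like a dilution of the standard. A poorly active variant may not, because it can occupy the limited tissue factor while generating little factor Xa. If the variant approached saturation of the 50 pM tissue factor, differences in secreted amount would be compressed. That would tend to understate a rise rather than create one. Q160R is poorly secreted, which lessens the concern, and reading the concentrates at a second dilution would show whether they track the curve.

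The result to report is an approximately threefold increase in secreted factor VII activity with 10 mM 4-phenylbutyrate, from 2% to 6% of the wild-type reference under these assay conditions, at equal cell numbers. That is a gain of four percentage points and should be given with the spread among cultures. Attributing it to more secreted protein or to greater activity per molecule would need an antigen measurement.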